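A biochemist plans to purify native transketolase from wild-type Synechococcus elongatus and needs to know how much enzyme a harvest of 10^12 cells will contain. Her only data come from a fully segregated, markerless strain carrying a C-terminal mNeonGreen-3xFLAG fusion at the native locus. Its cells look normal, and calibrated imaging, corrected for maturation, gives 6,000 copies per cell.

Multiplying 6,000 by the cell number is the usual calculation, but it assumes that tagging leaves abundance unchanged. In this organism, this tag tends to lower it.

Let a wild-type cell contain W copies. A tagged cell contains T = rW, where r is the tagged-to-wild-type abundance ratio. If a fraction m of the fluorophores is mature and each gives signal b, the background-subtracted fluorescence is F = bmrW.

Calibration removes b, and the maturation correction removes m, leaving F/(bm) = rW. No optical correction removes r, because those molecules really are missing. Therefore W = T/r.

For this organism and tag, take r ≈ 0.5, even for a core enzyme. Then W ≈ 12,000, and the harvest contains about 1.2 × 10^16 subunits, or 20 nmol, before purification losses.

The default rests on little evidence, and a particular protein may lose more or nothing. To measure r, grow about four matched cultures of each strain and compare shared native peptides by whole-cell mass spectrometry, normalized to the bulk proteome. Another organism, tag or terminus needs its own measurement.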